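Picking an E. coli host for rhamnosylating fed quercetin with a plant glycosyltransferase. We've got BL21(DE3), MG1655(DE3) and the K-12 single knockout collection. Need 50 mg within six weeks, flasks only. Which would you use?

I'd use BL21(DE3), which expresses plant glycosyltransferases well and has a good record for this reaction. Coexpress a plant rhamnose synthase such as Arabidopsis RHM2, since these transferases normally use UDP-rhamnose and E. coli supplies only dTDP-rhamnose.

Induce at OD 0.6 with 0.1 mM IPTG overnight at 18 to 20 °C, then resuspend in M9 with 2% glucose at 30 °C. Add quercetin from DMSO in 0.1 mM portions over 48 hours, keeping the pH at or just below 7 to limit oxidation. At 50 mg/L, two to three litres covers purification losses.

Run MG1655(DE3) alongside in a 50 mL pilot and switch if it wins. The knockouts lack T7 polymerase, so I'd try one, such as pgi, only if sugar supply proves limiting.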